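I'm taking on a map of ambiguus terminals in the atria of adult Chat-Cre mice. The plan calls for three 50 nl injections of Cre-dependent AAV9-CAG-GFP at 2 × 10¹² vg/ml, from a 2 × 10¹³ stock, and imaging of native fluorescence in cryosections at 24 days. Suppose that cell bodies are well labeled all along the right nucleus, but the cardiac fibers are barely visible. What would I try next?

Poor targeting would ordinarily be the first suspect, but labeled cells throughout the nucleus would rule it out.

The easy move would be to use the stock neat. That would mean fixing a weak signal in one place by loading up another, which the animal can't do without. The cost of such a move may be hidden for a while, since waking up well shows nothing about tolerance weeks later. Work done on fixed tissue carries no such cost.

My injection site lies in the ventrolateral medulla, among circuits for breathing, swallowing and blood pressure. AAV there can cause sudden toxicity two to three weeks on, though no one has established why. Neat stock would take me from 3 × 10⁸ to 3 × 10⁹ vg, and the dangerous period would precede day 24. I might trade faint fibers for sick mice and no map. Besides, the reported success at the low dose rests on immunostained sections, so dim native GFP wouldn't show that I had used too little virus.

I'll therefore keep the tenfold dilution and the three 50 nl injections, and work on detection. I'll immunostain spare sections for GFP, add PGP9.5 to find the ganglia, and quench autofluorescence with 0.1% Sudan Black. The next mice can also run to a full four weeks. Only if stained fibers remain inadequate will I try a modest increase in dose, in a few animals followed to the endpoint. They will need humane endpoints set beforehand and daily checks of weight, breathing and activity, and any late decline will send the dose back down.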